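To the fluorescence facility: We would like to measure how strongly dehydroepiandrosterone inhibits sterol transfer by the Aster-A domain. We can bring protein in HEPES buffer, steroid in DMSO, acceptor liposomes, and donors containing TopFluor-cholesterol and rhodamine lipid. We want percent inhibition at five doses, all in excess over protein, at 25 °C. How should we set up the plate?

Your inhibitor has two places to go, the protein and the membranes. A compound that settles with one partner before meeting another can keep redistributing during a measurement, so the earliest readings reflect how you mixed things.

An Aster domain given excess steroid in buffer probably starts out saturated, then is freed as steroid enters the liposomes. The trace stays nearly flat, for longer at higher doses, before transfer accelerates. Initial slopes would suggest an almost complete block that doesn't last.

Please add the protein last, which nearly removes this lag. Incubate steroid with donors and acceptors, 8 µM lipid each, for two minutes, then add protein to 125 nM. Match DMSO throughout and read every ten seconds for at least ten minutes. If a lag remains, lengthen the incubation. For lag-free traces, subtract protein-free slopes from initial slopes and calculate 1 − v(steroid)/v(vehicle). Expect only partial inhibition, even at your top dose.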